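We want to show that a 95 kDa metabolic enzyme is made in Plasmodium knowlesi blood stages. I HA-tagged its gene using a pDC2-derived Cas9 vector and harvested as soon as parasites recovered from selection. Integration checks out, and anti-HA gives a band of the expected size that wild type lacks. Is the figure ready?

First check whether your vector's Cas9 carries HA. Lingering 3xHA-Cas9 runs near 168 kDa and, on limited evidence from P. falciparum, can yield a presumed 95 kDa fragment. Wild type would show neither.

If it does, add stage-matched parasites expressing that Cas9 as their sole HA protein, and confirm their 168 kDa band. Separate the samples well and view the whole membrane. Credit your enzyme only with a band absent from both this control and wild type. If the bands coincide, use an enzyme-specific antibody or a confirmed Cas9-free clone.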